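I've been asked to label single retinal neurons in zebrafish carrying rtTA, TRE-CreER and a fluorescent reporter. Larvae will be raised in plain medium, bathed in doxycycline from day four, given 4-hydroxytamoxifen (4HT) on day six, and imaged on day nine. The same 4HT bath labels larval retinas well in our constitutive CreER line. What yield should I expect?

I'd ordinarily wonder whether 4HT reaches the eye, but the constitutive line answers that.

What remains is a promoter that must pass through all of embryogenesis uninduced and still work afterwards. That history can make a promoter refractory, probably through epigenetic silencing. If it happens here, I'll get little CreER and far fewer cells than intended, and I might mistake that for weak 4HT dosing.

I can't predict a number, because my grounds come from mice. With rtTA and TRE-CreER at Rosa26, doxycycline has to start on embryonic days 2–4 for sparse retinal labeling triggered on days 10–12, and additional 4HT doesn't redeem a late start. Those days don't translate to fish.

I'll therefore split a clutch, starting doxycycline within hours of fertilization in one half and on day four in the other. Both will get the same 4HT, and each will have doxycycline-only siblings. If early induction matters, the first half should have more labeled cells, and I'll fix that schedule before varying 4HT.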